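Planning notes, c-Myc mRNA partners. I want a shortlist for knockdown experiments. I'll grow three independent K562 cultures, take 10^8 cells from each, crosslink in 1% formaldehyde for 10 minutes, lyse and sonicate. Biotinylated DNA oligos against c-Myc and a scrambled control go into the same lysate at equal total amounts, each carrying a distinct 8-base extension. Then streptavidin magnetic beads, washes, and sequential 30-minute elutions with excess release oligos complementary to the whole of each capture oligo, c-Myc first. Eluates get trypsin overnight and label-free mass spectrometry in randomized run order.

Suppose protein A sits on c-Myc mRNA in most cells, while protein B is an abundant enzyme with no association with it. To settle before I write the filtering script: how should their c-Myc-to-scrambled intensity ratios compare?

Both capture oligos share one lysate and one pool of beads, so the ratio depends on what each elution releases. Protein A is crosslinked to the mRNA and should leave when the c-Myc capture oligo is displaced. Protein B sticks to beads or oligos without regard to sequence and should leak into both eluates.

One concern is that crosslinked complexes might resist release. However, the capture hybrids form after fixation, so they are not themselves crosslinked. The unpaired 8-base extension gives the release oligo a toehold, and complementarity along the whole capture oligo makes displacement favourable. With excess oligo, this normally takes seconds to minutes, comfortably within 30 minutes, while the distinct sequences keep it selective. Incomplete release would mainly reduce yield. To erase A's enrichment, the remaining complexes would have to emerge as readily with the wrong release oligo as they did with the right one, which is unlikely.

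The fixed elution order also deserves thought. Loosely bound protein may leach more during the first incubation, lifting B somewhat above one. After thorough washing this should be a modest shift shared by many background proteins. It would have to rival sequence-directed release to obscure A. That could happen if A were also very abundant and sticky, since c-Myc mRNA supplies only roughly femtomoles of complex, but nothing given suggests this.

Protein A should therefore have a clearly higher c-Myc-to-scrambled ratio, while B should sit with the background near one, however intense its signal. The script should select reproducible enrichment above the bulk of the ratio distribution. It should also retain proteins consistently detected in the c-Myc eluates but missing from the scrambled ones, because A may have no measurable denominator.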